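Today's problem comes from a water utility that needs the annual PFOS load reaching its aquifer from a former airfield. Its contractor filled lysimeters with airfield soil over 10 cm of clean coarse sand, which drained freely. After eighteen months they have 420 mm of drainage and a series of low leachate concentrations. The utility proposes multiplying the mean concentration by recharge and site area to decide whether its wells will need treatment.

Before you multiply anything, ask whether PFOS has had enough water to cross that sand. Drained sand is full of air-water interfaces, and PFOS collects on them. A clean bed stores what the soil releases, even though the quartz itself sorbs little.

Let's size the effect. First, estimate the bed's operating water content, θ, from its retention curve, the flow rate and the outlet condition. Any nearly saturated sand just above the outlet will retain much less.

Second, find the interfacial area per volume, A = (ρg/γ)∫h dθ, integrating suction head h from θ to saturation. The constants are water density, gravity and surface tension. For coarse sand about one-fifth saturated, you get roughly 43 cm⁻¹.

Third, calculate the drainage needed for breakthrough, D = L(θ + KA), where L is thickness and K is the interfacial partition coefficient. For PFOS below about 1 mg/L, start with 0.15 cm. That gives about 65 mm of drainage for every centimetre of sand. Remember that figure.

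Now compare. If the whole bed is that dry, it needs 650 mm, and they have collected 420. Their load could be far too low. The parameters rest on thin evidence, so also try K from 0.03 to 0.6 cm. Even the lowest gives about 140 mm, well above the tenth of total drainage we might tolerate. And don't be reassured by a small early peak, which can follow saturated packing long before the main front.

So what do we tell them? Extract the sand with its pore water, and balance it against soil and leachate. Estimate the soil's release from sand plus leachate before scaling to the site.

For a repeat, pack unsaturated and put the soil on fine stainless mesh over a perforated plate. That design is untested, so compare PFOS with a conservative tracer at realistic unsaturated flow. Flooding the assembly would remove the very interfaces you need to check.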